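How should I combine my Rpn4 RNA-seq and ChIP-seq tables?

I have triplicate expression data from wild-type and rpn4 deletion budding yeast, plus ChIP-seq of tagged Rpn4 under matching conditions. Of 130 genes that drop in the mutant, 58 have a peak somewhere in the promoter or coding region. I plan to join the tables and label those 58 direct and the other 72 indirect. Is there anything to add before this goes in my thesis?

That join could mislabel real targets as indirect and promote some artifacts to direct. ChIP can miss occupied sites, sometimes about a third, including many near transcription starts. That estimate rests on one yeast factor, so check how many independently established Rpn4 targets you recover.

The most important change is to sort differently:

1. Scan all promoters for the motif, extending about 100 bp past the start site.
2. Label genes with a promoter peak over a motif likely direct. Discount diffuse gene-body signal, which often accompanies heavy transcription.
3. Keep genes with a motif but no peak as "possibly direct, binding unconfirmed", since matches also occur by chance. Prioritize proximal motifs and proteasome genes.
4. Use "likely indirect" only when both are lacking.
5. Look up candidates in other good ChIP datasets. Many may appear, but those absent again remain candidates.

Resolve these by motif mutation or by UV footprinting, which avoids crosslinking and antibodies and requires adjacent pyrimidines in the motif:

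1. Make deep, replicated pyrimidine dimer maps (CPD-seq) from irradiated cells and irradiated naked DNA.
2. Normalize to total dipyrimidine reads. For every position around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, keeping both raised and lowered damage.
4. Train a classifier and score all motifs. Try a random forest with a few dozen positives, and consider a neural network with only a handful. Count misses and false positives in cross-validation, because ROC area can conceal them.
5. Confirm that footprints disappear in deletion cells withheld from training, then compare Rpn4 dependence among footprint-only, ChIP-only and shared genes.

Weak footprints can escape detection, and a footprint establishes occupancy only. Mutating the site tests whether it drives expression.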